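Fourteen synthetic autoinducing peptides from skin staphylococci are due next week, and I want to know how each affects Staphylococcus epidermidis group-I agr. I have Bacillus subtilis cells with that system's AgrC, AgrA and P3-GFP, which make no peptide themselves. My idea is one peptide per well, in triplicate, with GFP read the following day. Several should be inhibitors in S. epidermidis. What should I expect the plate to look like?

My first picture was bright wells for activators and dim wells for inhibitors, but this receiver won't give me that. The agonists will remain agonists. Most inhibitors will look inactive, since the cells make no signal for them to block. And some peptides that inhibit in S. epidermidis activate this receiver when added alone. A bright well could therefore hold an agonist or an inhibitor, and a flat well could hold an inhibitor or something inert. I need a second well for each peptide.

I'll start by copying the established S. epidermidis setup in full, with its agr proteins, its P3 promoter, TSB and 0.01% xylose. That combination gives a window above thirtyfold, whereas the S. aureus receiver at 1% xylose manages only about twofold. The setups differ in several ways, so I can't credit one ingredient and improvise the rest.

Before spending any candidates, I'll compare uninduced cells, induced cells, and induced cells with S. epidermidis AIP-I. Dividing the third reading by the second gives my own window. If it is narrow, less inducer is the first thing I'll try, rechecking known inhibitors afterward to be sure I can still detect them.

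Then each of the fourteen goes in at 1 µM, both alone and against 200 nM S. epidermidis AIP-I, with a reading at 24 hours. Even the brightest get both treatments. I'll compare the single additions with vehicle and the mixtures with AIP-I alone.

Now I expect the inhibitors to show themselves by pulling the AIP-I signal down, including those that activate alone. Anything that goes up alone and down in the mixture I'll note as a possible partial agonist in this reporter.

I'll add AIP-I to the order, double the plate layout, and put the apparent agonists through an S. epidermidis reporter before I call them native activators.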